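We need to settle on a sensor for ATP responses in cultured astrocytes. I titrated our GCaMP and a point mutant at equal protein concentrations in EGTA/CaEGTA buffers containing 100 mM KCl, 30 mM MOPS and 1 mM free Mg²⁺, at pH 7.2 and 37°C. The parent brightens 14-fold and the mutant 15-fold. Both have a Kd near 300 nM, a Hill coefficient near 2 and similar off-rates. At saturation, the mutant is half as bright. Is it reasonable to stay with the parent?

A quick verdict for the larger fold change would cost you half your light for almost no extra response. Staying with the parent is reasonable.

Near ties between GCaMPs can mislead when the buffers lack magnesium. Millimolar Mg²⁺ can raise calcium-free fluorescence severalfold without affecting the maximum, and a single mutation can change that sensitivity greatly. Your titrations already contained 1 mM free Mg²⁺, about the cytosolic level, so that effect is included in your numbers. You can analyze them in the ordinary way.

1. Take the fold changes as measured, with R = 14 for the parent and R = 15 for the mutant. Compare that gap of about 7% with the scatter between your replicates.

2. Estimate resting activation from θ = cⁿ/(Kdⁿ + cⁿ), where c is resting calcium and n is the Hill coefficient. Assuming c is 100 nM, θ is 0.10 for both. Substitute your own resting value if you have one.

3. Calculate maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. This gives about 5.1 for the parent and 5.3 for the mutant. Actual responses may be smaller, so the useful conclusion is that the two are nearly equal.

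4. Decide on the remaining properties. Affinity and off-rate do not separate them, but the parent gives twice the light per molecule at saturation. At equal expression, that should improve your signal-to-noise ratio.

5. Express the parent in your astrocytes, record ATP responses, and finish with ionomycin to find the ceiling. If the mutant is already in an expression vector, run it alongside, since purified protein cannot tell you how well either expresses.

6. Inspect the ATP traces for plateaus near that ceiling or non-exponential decays. These can indicate saturation, which would distort both amplitude and timing.

If the parent expresses well and stays below saturation, go ahead with it. You do not need another round of protein measurements.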